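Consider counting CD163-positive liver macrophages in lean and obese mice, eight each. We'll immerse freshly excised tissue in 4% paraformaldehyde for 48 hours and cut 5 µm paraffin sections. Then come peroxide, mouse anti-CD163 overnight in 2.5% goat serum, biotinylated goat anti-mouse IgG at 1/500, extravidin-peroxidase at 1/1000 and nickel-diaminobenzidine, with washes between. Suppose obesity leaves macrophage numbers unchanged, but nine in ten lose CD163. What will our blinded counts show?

This detection scheme works well on tissue that contains no mouse IgG and little biotin, and your liver meets neither condition. Unperfused mouse liver retains plasma IgG in its sinusoids, and Kupffer cells and sinusoidal endothelium bind and take it up through Fc receptors. Your anti-mouse secondary will recognise that IgG whether or not CD163 is present. Neither goat serum nor peroxide prevents this. Fixation may weaken the signal, but amplified nickel-diaminobenzidine detection is likely to reveal it on the very cells you are counting. If just half the CD163-negative macrophages stained, a true fall to 10% would read as 55%.

Extravidin can also bind liver biotin. That is probably the lesser problem without heat retrieval, and its mainly hepatocyte staining is easier to distinguish from macrophages.

Your counts will most likely be similar between groups or only modestly lower in obese mice, badly understating the 90% loss. Switch to a validated rabbit anti-CD163 with suitable retrieval and a biotin-free anti-rabbit polymer that does not cross-react with mouse IgG. Run no-primary sections from both groups before counting. With your present protocol, I would expect those sections still to show macrophage-shaped sinusoidal staining.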